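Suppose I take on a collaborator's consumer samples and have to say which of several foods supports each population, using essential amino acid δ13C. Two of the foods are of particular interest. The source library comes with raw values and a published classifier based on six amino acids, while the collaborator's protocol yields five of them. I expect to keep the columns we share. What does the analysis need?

It needs evidence that those particular five can distinguish my foods. Some omissions leave sources well apart and others make a pair overlap, so I can't borrow the six-amino-acid result. Nor will the output warn me, since every consumer gets a label regardless.

I will fit the library once on all six and once on our five. For each fit, I will start from raw values and subtract each sample's own mean across that panel. Then I will cross-validate both and look at how often my two main foods are mistaken for each other, along with any other pair I need. That matters more than overall accuracy, which can stay high despite one confused pair.

If the pairs hold up, I will centre the consumers over the same five and use the reduced model. Otherwise I will ask for the sixth amino acid. If my collaborator can't supply it, I will compare populations on each centred amino acid and leave the foods unnamed.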